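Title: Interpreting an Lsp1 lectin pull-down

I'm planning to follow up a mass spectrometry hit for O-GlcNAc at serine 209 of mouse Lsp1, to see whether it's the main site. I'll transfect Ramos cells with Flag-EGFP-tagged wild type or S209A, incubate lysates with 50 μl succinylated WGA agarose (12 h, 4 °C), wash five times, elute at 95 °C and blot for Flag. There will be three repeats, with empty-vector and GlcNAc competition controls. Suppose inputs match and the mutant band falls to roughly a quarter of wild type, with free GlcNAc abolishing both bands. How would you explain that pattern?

Let's imagine we name serine 209 as the main site and later turn out to be wrong. Matching inputs tell us that the mutant is expressed and soluble, and competition tells us that capture depends on sugar recognition. Neither tells us where the missing sugar was, so that is where an error could hide.

One route is that S209A weakens recognition by O-GlcNAc transferase and lowers modification elsewhere. To overturn our reading, removing one hydroxyl group would have to strip much of the sugar from other sites. The transferase generally recognises local, flexible stretches of sequence, so an effect on an immediate neighbour is conceivable, but a protein-wide collapse is unlikely. We also have independent mass spectrometry evidence of sugar on this very residue, which makes its direct loss much the simpler explanation.

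Another route is that Lsp1 rides onto the lectin with a glycosylated partner, since free GlcNAc would abolish that signal too. But the mutation would then have to disrupt most of that partnership while coincidentally removing a known glycosylation site. Indirect capture is more credible as a contributor to the residual band than as the cause of the drop.

So we would read the pattern as showing that serine 209 is the main O-GlcNAc site on tagged Lsp1 in these cells, accounting for roughly three quarters of its lectin-dependent recovery. The remaining quarter probably reflects minor sites, perhaps with some indirect capture, and its disappearance with GlcNAc argues against simple sticking to agarose. We wouldn't convert that figure into site occupancy, because lectin capture is not proportional to sugar number. The experiment can go ahead as planned, and mass spectrometry of the mutant could identify the minor sites if they become interesting.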